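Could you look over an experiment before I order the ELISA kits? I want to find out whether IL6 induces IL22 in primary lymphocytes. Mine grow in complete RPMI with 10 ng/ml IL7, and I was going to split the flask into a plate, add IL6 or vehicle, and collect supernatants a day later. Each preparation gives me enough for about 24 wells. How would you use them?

I would spend half of them on cells without IL7. At maintenance doses it can synergize with IL6 despite inducing almost no IL22 itself. Your vehicle wells would look clean, and the whole combined effect would be attributed to IL6. That is established only in one mouse lymphoma line, so let your plate decide whether it applies.

Wash the cells well, prepare the stimuli in IL7-free medium, and return IL7 to twelve wells. In each half, run triplicates of vehicle, 10 ng/ml IL6, 50 ng/ml IL6 and a positive control, such as IL23 for ILC3s. Keep the lower dose, where amplification is less likely to be hidden by saturation.

Work out the rise over vehicle within each half. If the rise is greater with IL7 across preparations, the response is more than additive. Count living cells in every well and see whether this holds per cell, with the positive control intact. Should the deprived cells struggle, use minimal IL7 and say the result depends on that condition. Finding no synergy at 24 hours does not exclude it at 48.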